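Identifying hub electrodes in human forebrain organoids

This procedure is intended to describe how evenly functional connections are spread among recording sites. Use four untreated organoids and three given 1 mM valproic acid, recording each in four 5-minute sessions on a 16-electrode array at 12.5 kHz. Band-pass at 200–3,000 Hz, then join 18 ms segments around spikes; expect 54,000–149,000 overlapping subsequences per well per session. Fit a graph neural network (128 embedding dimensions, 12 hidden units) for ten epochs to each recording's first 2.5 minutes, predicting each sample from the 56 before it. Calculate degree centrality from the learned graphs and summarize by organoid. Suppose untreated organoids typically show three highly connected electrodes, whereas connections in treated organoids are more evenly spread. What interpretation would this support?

Degree centrality counts each electrode's connections, so a few high values indicate a concentrated graph and similar values a distributed one. The question is whether fitting could create that contrast without a difference in the recordings.

One possibility is that the network memorizes noise. The subsequences overlap heavily: at 225 samples per segment, they represent roughly 240–660 segments per session, with about half available for training. However, the hidden layer is small, training is brief, and each segment supplies many prediction targets across 16 channels. To explain the result, memorized noise would have to produce hubs repeatedly in separately fitted untreated recordings while sparing treated ones. It is more likely to shuffle edges between sessions. The unused half of each recording offers a direct check of prediction error.

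A second possibility is that valproate reduces firing, leaving less signal and a graph closer to its random starting state. This would matter most if treated organoids were nearly silent, whereas the expected data yield is substantial in every well and varies less than threefold. A contribution from activity remains plausible and can be assessed by matching segment counts and comparing degree with each electrode's spike rate.

Finally, 56 samples span only about 4.5 ms, and about a quarter of windows cross an artificial join. The joins are common to both groups and are unlikely to create the contrast, but the short window means that edges describe fast predictive relationships, which can include shared signals as well as neuronal coupling.

The pattern would support the interpretation that valproate exposure is associated with less hub-dominated, more evenly distributed functional connectivity among recording sites. It should be reported as a descriptive finding in three treated and four untreated organoids, using the spread of degree per organoid. It would not by itself show loss of hub neurons, synaptic rewiring or weaker overall connectivity.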